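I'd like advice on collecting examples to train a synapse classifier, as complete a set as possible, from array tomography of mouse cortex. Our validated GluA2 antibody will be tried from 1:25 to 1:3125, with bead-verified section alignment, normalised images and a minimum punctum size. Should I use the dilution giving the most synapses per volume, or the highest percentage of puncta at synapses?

**Reply:** Misregistration would be most people's concern, but your beads take care of it.

Consider that both terms of your percentage depend on dilution. Such a quotient reports only the mismatch between their responses. With the calcium dye Fura-2, two signals fading unequally make the ratio drift, while equal fading would leave no trace in it.

You are near the second case, since synaptic and total puncta decline together. The top percentage could land on a weak stain by chance, and most of your potential examples would be labelled as background.

Go by synapses per volume. Across your range, expect that to fall two- to eightfold while the percentage stays broadly level. Keep one detection cutoff and choose a dilution that retains the density, probably 1:25 to 1:125. Let the percentage lead only when comparing different antibodies against your target.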